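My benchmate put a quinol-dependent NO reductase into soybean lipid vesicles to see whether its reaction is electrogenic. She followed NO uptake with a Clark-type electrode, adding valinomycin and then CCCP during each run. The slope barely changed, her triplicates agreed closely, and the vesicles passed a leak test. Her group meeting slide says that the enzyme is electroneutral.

The slide is premature. Valinomycin can slow this kind of reductase directly, concealing the acceleration from uncoupling, and later CCCP cannot undo that. She should assay solubilised enzyme with each ionophore, both together and solvent. A protonophore that leaves that rate unchanged should then be used alone on fresh vesicles, for example 10 µM CCCP. From separate traces, she should divide the uncoupled slope by the coupled slope at one NO concentration around 5–10 µM, since high NO can preferentially inhibit uncoupled vesicles. Tight membranes and close replicates exclude neither effect.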